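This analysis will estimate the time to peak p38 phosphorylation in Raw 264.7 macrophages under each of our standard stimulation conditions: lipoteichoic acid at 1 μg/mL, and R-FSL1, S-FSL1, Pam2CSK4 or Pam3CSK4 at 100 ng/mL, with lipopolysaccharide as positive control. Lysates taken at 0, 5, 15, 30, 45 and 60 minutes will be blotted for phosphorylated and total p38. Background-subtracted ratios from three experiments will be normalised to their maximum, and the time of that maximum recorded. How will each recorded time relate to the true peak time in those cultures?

Dividing phosphorylated by total p38 corrects for loading, and normalising to the maximum rescales each curve without moving its peak. The doses may not be equally effective, and a weaker stimulus can peak later. That would matter if we were ranking the ligands' intrinsic speeds, but we want the timing under each standard condition, dose included. Any delay caused by the dose is therefore part of the true answer.

Precision is set by the sampling intervals. For a response that rises and falls once, the true peak lies between the samples on either side of the highest one. A maximum at 30 minutes thus places it between 15 and 45 minutes, while a maximum at 60 means it falls after 45 and possibly beyond the hour. Nearly equal neighbouring values may swap order between experiments.

Each recorded time should therefore be a fair estimate of the true peak time for that ligand at that dose, to within about one sampling interval, provided the signal is falling by 60 minutes.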